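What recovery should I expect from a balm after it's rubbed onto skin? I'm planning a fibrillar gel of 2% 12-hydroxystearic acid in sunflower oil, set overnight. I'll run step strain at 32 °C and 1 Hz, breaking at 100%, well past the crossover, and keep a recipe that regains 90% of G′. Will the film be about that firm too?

Best answer: You're using a moderate deformation to predict the aftermath of a huge one. Both can make a material flow while doing very different damage, probably because moderate yielding leaves much of a network available to rejoin. Rubbing goes far beyond your 100%, so I'd suspect that the film will be softer than your figure implies.

A fibrillar amide gel in silicone oil can flow at 100% and heal almost completely, yet hardly recover from several hundred percent. Seeing G″ above G′ is therefore no proof of destruction. Whether your gel behaves likewise needs checking. Run separate fresh samples at 100% and about 700%, each with 10 minutes of breaking and 50 of recovery, at the same linear probe strain. Confirm any poor recovery with roughened plates, and base your expectations mainly on the 700% run.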